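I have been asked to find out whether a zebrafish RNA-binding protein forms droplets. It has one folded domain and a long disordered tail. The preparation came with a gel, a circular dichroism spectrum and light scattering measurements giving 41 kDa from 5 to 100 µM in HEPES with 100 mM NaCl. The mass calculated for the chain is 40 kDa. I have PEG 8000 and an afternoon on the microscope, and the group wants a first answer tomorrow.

Does anything need taking apart first? That matters when a protein purifies as stable rings or filaments, because assembly can tie up its flexible regions and PEG then clumps the intact particles. I would then free the subunits with urea before crowding them. But 41 kDa against a calculated 40 kDa means this protein is already monomeric across my working range. Urea would only weaken condensation.

I will run the usual screen, mixing protein directly with salt and PEG alongside a sample without PEG. After fifteen minutes I will image both and take droplets or aggregates at face value for those conditions.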